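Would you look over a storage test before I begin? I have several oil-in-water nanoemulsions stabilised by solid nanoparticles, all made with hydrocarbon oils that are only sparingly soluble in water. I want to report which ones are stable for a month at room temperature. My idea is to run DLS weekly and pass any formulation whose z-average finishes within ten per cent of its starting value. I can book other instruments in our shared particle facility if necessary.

That rule could put a coarsening emulsion on your stable list. When n-dodecane is stabilised by PGMA–PTFEMA nanoparticles, Ostwald ripening carries oil from smaller droplets to larger ones, and polydispersity roughly doubles in a month while the z-average barely shifts. Personally, I think a single average may be poorly suited to that sort of change. Your formulations will not necessarily follow suit, but an oil solubility of even a few micrograms per litre is reason to check.

First, prepare replicates of each formulation and measure them straight away by DLS and analytical centrifugation. Save the polydispersity along with the z-average.

For centrifugation, dilute to 1.0% v/v droplets and fill 2 mm cells. Run at 500, 1000, 2000 and 4000 rpm, recording 200 profiles per speed, one every 10 s. Use each oil's own density for its droplets, such as 0.75 g/cm³ for dodecane. This disregards the denser shell, so interpret the results as relative changes.

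Next, store the samples and repeat both measurements at two weeks and at the end of the month. Do not substitute an afternoon's monitoring. The z-average can track ripening in a fresh, diluted sample for the first two and a half hours or so and still miss what happens over weeks.

Then overlay each formulation's fresh and aged volume-weighted distributions. Check for a shift, a coarse tail or a second population, and give the standard deviation with every mean.

If you cannot get centrifuge time, try polydispersity together with optical microscopy first, remembering that droplets below about a micrometre will escape the microscope.

Finally, decide formulation by formulation. Where the methods agree, use DLS with polydispersity for routine checks over that period. Where width or coarse fraction increases beyond replicate scatter, report the emulsion as changing, even if it meets your ten per cent rule. Pass only those whose whole distribution holds.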